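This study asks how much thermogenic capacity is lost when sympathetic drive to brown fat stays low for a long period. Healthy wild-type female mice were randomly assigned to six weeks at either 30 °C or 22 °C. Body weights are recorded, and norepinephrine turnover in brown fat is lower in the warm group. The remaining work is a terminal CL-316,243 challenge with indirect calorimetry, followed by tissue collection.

The challenge will be performed under pentobarbital. Anesthesia can exaggerate deficits in mice with body-wide sympathetic impairment, probably by limiting oxygen delivery. These animals have intact autonomic and cardiopulmonary function, and their low drive to fat simply reflects a low need for heat. The standard assay is therefore appropriate.

Mice will be weighed, anesthetized at the approved dose, and monitored at 33 °C, with housing groups alternated across chambers. Once the trace is stable, each will receive 1 mg/kg CL subcutaneously. The primary outcome will be plateau energy expenditure minus baseline, with the same window rules applied to all traces.

We will fit `induced expenditure ~ housing temperature + body mass` and report the adjusted difference with its 95% confidence interval. Depot mass, UCP1, respiratory chain proteins, and respiration of freshly digested tissue will establish whether brown fat changed accordingly.

A smaller response in warm-housed mice, supported by those measurements, will be interpreted as reduced recruitment. Brief exposure to the warm test chamber will not erase the housing effect.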